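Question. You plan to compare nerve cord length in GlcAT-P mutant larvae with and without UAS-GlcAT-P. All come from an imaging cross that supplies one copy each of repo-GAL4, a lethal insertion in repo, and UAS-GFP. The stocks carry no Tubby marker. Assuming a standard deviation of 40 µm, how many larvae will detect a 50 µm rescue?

Model answer. Short Tubby bodies would distort cord length, but that marker is absent. A delivery system also accompanies the treatment, and its effects will be misassigned if the control lacks it. Acid and base streams fed into a well to switch a surfactant, for example, stir up vortices even when no surfactant forms. Likewise, repo-GAL4 alone can lengthen mutant cords by nearly half, masking rescue against driverless animals.

That error requires a driverless baseline, and this cross gives every larva the driver. The full 50 µm is therefore available to detect, and the ordinary calculation holds. For 80% power at a two-sided 5% level, each group needs about 16 × (40/50)², or just over ten. Measure twelve per group and compare the means directly.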